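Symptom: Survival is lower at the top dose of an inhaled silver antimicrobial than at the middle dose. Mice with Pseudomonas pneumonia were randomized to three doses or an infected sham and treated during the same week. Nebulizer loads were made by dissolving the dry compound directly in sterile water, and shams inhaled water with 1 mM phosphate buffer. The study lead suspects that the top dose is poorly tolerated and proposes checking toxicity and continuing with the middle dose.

Go ahead with the toxicity check, and treat the middle dose as the provisional choice. The existing sham is the appropriate comparator.

A backwards dose response calls for a different reading when a water-soluble compound has been nebulized in DMSO to match less soluble candidates. Limited evidence suggests that the solvent can then cancel much of the high-dose benefit, and separating drug from formulation requires arms in both vehicles, each with its own sham. These loads went from dry powder into water. There is no DMSO to interact with the dose, and adding DMSO arms would explain nothing.

Work through the ordinary checks.

1. Verify the weighing records, load concentrations and exposure times. Confirm that the top dose stayed dissolved and nebulized normally, and measure its pH and osmolality.
2. Confirm that the groups received comparable inocula and were judged by the same humane endpoints. Look for losses clustered in one cage or exposure session.
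3. Subtract sham survival from treated survival at each dose, and report confidence intervals. Compare the top and middle doses directly, since a dip in small groups can be chance.
4. Plot the survival curves and review body weights and breathing observations. Deterioration soon after each exposure suggests poor tolerance.
5. Measure cytotoxicity in airway cells across a relevant concentration range, and examine any stored lung tissue for injury. Check bacterial counts if they are available. Injury despite good bacterial clearance supports toxicity.
6. If you find a preparation or delivery fault, fix it and repeat the affected comparison with a concurrent sham. If toxicity is supported, set the dose ceiling below the top dose.

Continue with the middle dose if it shows a benefit and is tolerated, and report the result as the dose response of the compound in water.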